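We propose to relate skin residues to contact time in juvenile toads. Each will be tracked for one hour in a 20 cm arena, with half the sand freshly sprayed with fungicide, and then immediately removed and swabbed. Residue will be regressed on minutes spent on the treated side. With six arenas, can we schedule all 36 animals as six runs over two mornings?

This schedule rests on a brief observation, so I considered whether a slow response could be cut off and reported as missing. Slices of aged rat brain, for instance, can seem poor at weakening their synapses when they merely acquire that ability later after cutting. Toads likewise can show no preference in an hour yet avoid a product over a day, and yours might well do so.

That could not change your answer. You are using position to measure the contact preceding a swab, and the recording covers all of it. Avoidance that would have emerged afterwards cannot alter the residue already collected.

The timetable is sound. Keep the one-hour runs, three each morning, with fresh sand and a constant interval between spraying and release. Track from release to removal, and fit the regression as proposed.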